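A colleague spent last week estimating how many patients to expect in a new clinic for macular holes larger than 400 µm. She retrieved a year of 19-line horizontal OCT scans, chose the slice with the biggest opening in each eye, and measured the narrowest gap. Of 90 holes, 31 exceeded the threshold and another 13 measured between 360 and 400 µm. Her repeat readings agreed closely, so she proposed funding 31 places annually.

The forecast is probably too low, chiefly because of those 13 borderline eyes. A hole's size is its waist measured in the direction in which it is widest. Many holes are oval, and only about a quarter have that direction near horizontal. Standard rasters therefore fall short by roughly 50 µm on average. Careful rereading simply reproduces the shortfall.

She should keep the raw values and scan mode, add a column with 45 to 50 µm added, and recount the probable groups. Holes within about 40 µm below the threshold more likely belong above it, so the budget should also cover a scenario of about 44 patients. Individual eyes will depart considerably from this correction.

Because support for the offset is limited to one center and device, she should check it locally. New patients can have both the raster and about 24 radial sections centered on the hole, with the narrowest gap measured in the widest section. The mean radial-minus-horizontal difference can then replace the borrowed figure, after she checks whether it changes with hole size.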